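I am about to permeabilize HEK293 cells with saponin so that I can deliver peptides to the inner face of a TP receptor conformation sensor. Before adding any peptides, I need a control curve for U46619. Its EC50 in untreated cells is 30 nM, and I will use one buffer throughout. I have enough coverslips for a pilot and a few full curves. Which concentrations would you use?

A sensor curve arises directly from receptors changing shape as agonist binds, so its midpoint largely reflects affinity. That makes 30 nM look transferable. However, prostanoid receptor affinity often depends on an intact membrane, for unknown reasons, and keeping one buffer will not preserve it.

After saponin, budget for a five- to tenfold higher EC50, or 150 to 300 nM. Should you move on to fragments, budget for 10- to 30-fold. A series centred on 30 nM could end before the plateau.

On your pilot coverslip, apply 300 nM and then a saturating dose. Divide the first response by the second to obtain f. Assuming a Hill slope of one, EC50 = 300 nM × (1 − f)/f. An f of 0.91 means no change, whereas 0.50 means a tenfold shift.

Next, run eight half-log steps from 9 nM to 30 µM, solubility permitting, and recentre if the pilot calls for it. Look at raw amplitudes and confirm saturation before scaling.

Not every laboratory sees this loss, so check it against unpermeabilized coverslips on the same day.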